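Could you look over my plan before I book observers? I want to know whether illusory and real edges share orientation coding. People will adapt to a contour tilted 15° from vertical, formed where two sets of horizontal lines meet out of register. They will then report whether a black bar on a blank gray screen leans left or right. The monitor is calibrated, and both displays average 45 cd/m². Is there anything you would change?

Yes, put the bar among lines. Tilt aftereffects weaken when the background changes between adaptor and test, even at equal mean luminance, so blank gray could hide real transfer. Copy your inducers' orientation, width, spacing and luminance, keeping the same field and aperture. Remove the offsets, place these continuous lines midway between the adaptor's line positions, and draw the bar on top. Keep gray and short vertical lines as luminance-matched comparisons. For each background, subtract its own unadapted subjective vertical from the adapted value, then compare those shifts within observers.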